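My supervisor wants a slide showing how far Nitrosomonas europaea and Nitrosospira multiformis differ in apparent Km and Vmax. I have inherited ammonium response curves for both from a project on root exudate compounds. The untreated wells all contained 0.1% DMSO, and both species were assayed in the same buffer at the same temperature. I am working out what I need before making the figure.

A quick figure could pass off a solvent response as a species difference. This much DMSO can depress both constants by about 10% to a third despite normal growth, apparently more in N. multiformis than in N. europaea, so equal solvent need not cancel. Reports conflict, so I should check ours. I'll divide four washed cultures per species, run saturating curves with and without DMSO, and calculate paired ratios for each constant. Unless both 95% intervals lie within my chosen 10% margin, the inherited wells are out. I'll plot solvent-free values.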